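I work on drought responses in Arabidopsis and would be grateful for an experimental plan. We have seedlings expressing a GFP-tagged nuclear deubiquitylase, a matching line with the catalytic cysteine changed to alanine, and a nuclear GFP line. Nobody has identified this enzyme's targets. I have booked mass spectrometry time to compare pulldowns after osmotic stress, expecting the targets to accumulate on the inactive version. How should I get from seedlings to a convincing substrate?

Make wild type your main bait, with the mutant as a comparator. An alanine mutant can lose substrates that active enzyme recovers, probably because free ubiquitin lodges in its active site. Selecting only what accumulates on it could therefore eliminate your targets. Support for this is qualitative and comes from one human enzyme, while other deubiquitylases trap well, so run all three lines in replicate.

1. Preserve ubiquitylation during extraction. Try 0.5% NP-40 with 20 mM N-ethylmaleimide, digest with Benzonase at low salt, then extract and wash at 300 mM NaCl. Plant tissue may need adjustments.

2. Probe a pilot pulldown for ubiquitin, keeping 8–17 kDa on the gel. Strong mono- or di-ubiquitin bands confined to the mutant suggest blockage. A high-molecular-weight smear fits trapping. If the trap fails, carry on with wild type.

3. Test wild type against GFP and, separately, mutant against GFP. Keep hits from either, starting at twofold enrichment and a 5% false discovery rate. This step matters most, since later validation cannot rescue a discarded protein.

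4. Calculate log2(mutant/wild type) after dividing intensities by bait abundance. Positive values point to trapping, and negative values to binding that needs an intact or empty active site. Substrates can also sit near zero. Retain proteins consistently found only with wild type, and put them first if the pilot suggested blockage.

5. Confirm interactions by reciprocal and endogenous immunoprecipitation. Include ethidium bromide for DNA-binding candidates to check whether DNA bridges the pair.

6. Test catalysis directly. Purify each candidate from seedlings stimulated to ubiquitylate it, strip partners with 1 M NaCl, and return it to reaction buffer. Incubate with recombinant enzyme or tag alone, then blot for ubiquitin.

7. Read knockout results cautiously. Losing the enzyme might also disturb a prerequisite for ubiquitylation, such as chromatin retention, so a true substrate need not gain ubiquitin in those plants.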